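A cell biologist would naturally assume that surface markers which isolate glial progenitors from spinal cord will do so in embryonic rat dorsal forebrain. There, however, neurons share the profile and make up most of the harvest, even as the sorter reports excellent purity. A marker pattern can survive a change of setting while the cells behind it change.

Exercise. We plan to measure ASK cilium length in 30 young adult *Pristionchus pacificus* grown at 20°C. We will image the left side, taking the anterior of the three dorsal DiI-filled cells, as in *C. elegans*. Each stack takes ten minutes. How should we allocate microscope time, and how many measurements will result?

Solution. Dye filling, like the surface profile, is being trusted in a new setting, and seeing three cells proves no more than the sorter's purity figure. In *P. pacificus*, the row is most likely ADF, ASK, ADL, instead of ASK, ADL, ASI. The anterior cell bears two cilia on a bulbous base, so five hours would yield up to 60 lengths from the wrong neuron.

Nothing needs purifying here, since only the names are wrong. Book a pilot session to locate ADL by its axon, which skips the amphid commissure and branches dorsally and ventrally at the nerve ring. Then spend the five hours on the cell just ahead of it, the middle one, obtaining 30 lengths, one per animal.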